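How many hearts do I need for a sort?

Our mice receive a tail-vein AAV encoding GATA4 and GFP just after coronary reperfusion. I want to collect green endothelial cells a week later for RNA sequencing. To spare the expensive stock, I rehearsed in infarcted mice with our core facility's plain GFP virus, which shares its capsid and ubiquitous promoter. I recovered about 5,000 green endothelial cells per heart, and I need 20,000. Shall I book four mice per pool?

Accepted answer: Rehearse with GATA4-GFP first. You matched the injury, but cargo can also change which cells express a vector, so your yield could be off by tenfold or more. That warning rests on narrow evidence from brain, and your hearts may behave differently.

Inject a few infarcted mice exactly as planned, and run cytometry on day 7. Then calculate mice per pool as 20,000 divided by the product of green cells recovered per heart and their endothelial fraction, taking both values from the GATA4 animals. If green endothelium is scarce, consider sorting on CD31 regardless of GFP and testing for vector-derived RNA.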